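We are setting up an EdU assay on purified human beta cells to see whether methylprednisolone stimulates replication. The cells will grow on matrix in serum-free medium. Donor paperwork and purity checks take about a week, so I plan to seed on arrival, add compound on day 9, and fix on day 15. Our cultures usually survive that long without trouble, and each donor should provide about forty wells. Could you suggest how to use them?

Use them first to compare start days. Purified adult rat beta cells in serum-free culture can lose their proliferative response to glucocorticoids by day 6 despite surviving well, whereas treatment begun by day 3 works. That evidence is limited and has not been established for human cells, but it means a negative from day 9 alone would leave your question open.

1. Split each donor's cells into early and delayed arms. If possible, run adult rat beta cells dosed from day 1 as a positive control. Seed those on 804G in Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX.
2. Take baseline live counts on day 1, and again when the delayed arm begins.
3. Apply 0.1–1 µM 6α-methylprednisolone on days 1–7 in one arm and days 9–15 in the other, each with age-matched vehicle wells. Replace medium and compound every three days.
4. Add an arm treated throughout days 1–15. Rat cells dosed early and continuously keep entering the cycle for about two weeks, so extending exposure is the better bet for reaching your fixation date.
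5. Supply 10 µM EdU during each arm's final 72 hours. Never begin the pulse less than two days after first dosing.
6. Count live cells over entire parallel wells using Hoechst and propidium iodide, and express them relative to both vehicle and baseline. DNA synthesis alone does not prove expansion. Rat numbers should reach roughly 1.5-fold by days 12–15, but don't assume that figure for human cells.

If only the early six-day arm responds, timing matters in your cells. If both fail, check dose, glucose and EdU detection against the rat control, bearing in mind that human cells may simply not respond. Report any donor tested only from day 9 as inconclusive, stating the start day.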